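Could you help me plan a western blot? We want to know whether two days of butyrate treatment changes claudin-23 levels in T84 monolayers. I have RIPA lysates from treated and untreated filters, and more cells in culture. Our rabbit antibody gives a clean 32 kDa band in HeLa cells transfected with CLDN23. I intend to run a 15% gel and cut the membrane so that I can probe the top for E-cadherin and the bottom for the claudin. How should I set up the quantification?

Keep the membrane whole, look for the T84 band near 130 kDa, and use knockdown to decide which signal to quantify. Claudins assemble with one another, and some assemblies survive SDS-PAGE. Native claudin-23 in T84 cells can therefore run far above the monomer in your HeLa lane. With your planned cut, it could end up on the E-cadherin strip and never meet its antibody.

1. Replace the 15% gel with a gradient covering roughly 15 to 250 kDa. Confirm that both ends of the ladder transfer, and move E-cadherin to a separate blot.
2. Retain the HeLa lysate as a monomer reference and evidence of recognition. To test cross-reactivity, use claudin-null cells expressing other claudins individually.
3. Prepare T84 cells with a non-silencing control and two independent CLDN23 shRNAs, or use a knockout. Run these beside your treatment samples.
4. Match confluence and days on filters. Claudin-23 rises with differentiation, so unequal maturity could imitate either depletion or a butyrate response.
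5. Image every lane from top to bottom. Accept bands that weaken with both shRNAs, whatever their size, and check that junctional immunostaining weakens too. Anything that persists despite effective depletion is probably nonspecific.
6. Measure the validated bands in unsaturated images, normalize to total protein, and compare treatments. Report the observed masses with your lysis, reduction and heating conditions.

If the high band passes, divide its mass by that of the monomer. The ratio 130/32 is about four, which fits a tetramer without proving one, since other claudins may be present and membrane proteins often migrate anomalously. Call it a knockdown-sensitive band consistent with an SDS-stable oligomer.

The evidence for 130 kDa is narrow, and the effect of sample preparation is unsettled, so let your own depletion lanes confirm the position.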